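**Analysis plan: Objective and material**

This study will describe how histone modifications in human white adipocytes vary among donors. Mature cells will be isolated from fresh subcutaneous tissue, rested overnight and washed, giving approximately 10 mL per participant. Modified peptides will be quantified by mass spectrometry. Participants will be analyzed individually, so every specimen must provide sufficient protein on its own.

**Preparation.** Acid will be applied to intact adipocytes. Prior nuclear isolation will be omitted because it can leave only a third to a half as much protein, with losses that differ among specimens.

Drained cells will receive 0.33 M H₂SO₄, provisionally at equal volume, followed immediately by five Dounce strokes. Oil will be discarded after centrifugation (250 × g, 10 minutes). All remaining liquid and sediment will be recombined, rotated (2 hours, 4°C) and clarified (100,000 × g, 60 minutes, 4°C). Soluble protein will be precipitated with 25% trichloroacetic acid.

**Quality control.** Because the evidence base is narrow, the acid volume will be fixed using divided pilot specimens. Recovery will be calculated as extract immunoblot signal divided by whole-cell signal, with lanes matched for cell equivalents. Matching for protein would measure enrichment instead. Targets will be near-total recovery for H3 and 70% or better for H2B.

**Interpretation.** Apparent purity of about two-thirds will be acceptable, recognizing that Coomassie staining may overstate it. Any comprehensive survey of variants will include chromatographic separation.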